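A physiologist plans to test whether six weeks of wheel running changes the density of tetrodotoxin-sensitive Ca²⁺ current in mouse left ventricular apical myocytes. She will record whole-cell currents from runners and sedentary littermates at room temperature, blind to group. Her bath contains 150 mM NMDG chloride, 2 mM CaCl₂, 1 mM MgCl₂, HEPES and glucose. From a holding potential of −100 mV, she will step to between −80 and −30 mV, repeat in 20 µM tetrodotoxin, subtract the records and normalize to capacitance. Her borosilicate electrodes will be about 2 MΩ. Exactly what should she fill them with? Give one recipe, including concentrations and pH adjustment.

My first instinct is the usual calcium current filling solution, a cesium salt with EGTA and ATP. Cesium suppresses potassium currents, and subtraction should remove whatever remains. But could the subtracted record be something other than calcium current? It retains everything passing through tetrodotoxin-sensitive sodium channels, in either direction.

Her bath has no sodium, and 2 mM calcium carries only a small inward current through those channels. Any internal sodium would flow outward through them, so NaCl, disodium ATP, sodium GTP and NaOH are out. Potassium permeates too. Cesium is much less permeant and normally negligible, but here it would be about seventy times as concentrated as calcium, itself a poor permeant, with only impermeant NMDG as the external monovalent cation. Cesium efflux could therefore cancel part of the inward current, especially toward −30 mV, and tetrodotoxin would block both. I am unsure how large that error would be, but it is credible for so small a signal, and internal NMDG avoids it.

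The other risks look minor. Twenty micromolar tetrodotoxin blocks most of the cardiac sodium channel current, and L-type current is small over most of this range and should subtract out. NMDG will raise the electrode resistance, but small currents make the resulting voltage error tolerable. I see no need for fluoride, which could disturb signaling relevant to training.

I would fill the electrodes with 150 mM NMDG free base, 10 mM EGTA free acid, 10 mM HEPES free acid and 5 mM MgATP, titrated to pH 7.2 at room temperature with HCl. That should take roughly 115 to 120 mM acid and give around 280 mOsm/kg. Any overshoot should be corrected with NMDG base, so that no sodium, potassium or cesium enters the solution.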